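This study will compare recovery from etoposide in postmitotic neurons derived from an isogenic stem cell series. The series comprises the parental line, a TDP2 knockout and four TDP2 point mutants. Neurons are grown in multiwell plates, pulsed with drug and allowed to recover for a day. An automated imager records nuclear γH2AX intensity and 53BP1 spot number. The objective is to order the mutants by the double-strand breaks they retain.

The primary endpoint will be neutral comet tail moment, measured in all six lines regardless of their imaging results. The imager's two readouts arise from a common signaling pathway, so both may return to baseline in a mutant that still carries breaks. Following up only the bright wells would miss that mutant and could reverse the order. Evidence for such reversals is limited and comes from another system, so paired measurements will test whether they occur here.

A pilot will select an etoposide dose producing clear, unsaturated tails. Imaging and comets will share that dose and will sample untreated neurons, washout and 24 hours of recovery, each with vehicle controls. At least three independent differentiations will serve as replicates.

Neurons will be gently harvested, embedded and lysed. Electrophoresis will last one hour at 0.5 V/cm in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Comets that appear apoptotic will be reported separately.

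Within each replicate, excess damage E(t) will equal the treated mean tail moment minus the control mean at time t. E(24) will determine rank, and E(24)/E(0) will express the share remaining. Indistinguishable lines will share a rank. Each mutant will also be compared with the knockout, with protein levels recorded, because inactive enzyme may hinder alternative repair.

Discordant lines will undergo premature chromosome condensation, once fusion has been piloted in these neurons. Recovered and mitotic cells will be fused at roughly five to one in 50% polyethylene glycol, incubated with demecolcine at 37 °C for one hour, spread and stained with Giemsa. Fragments will be counted above untreated levels.

Persistent tails and fragments without signal will be reported as breaks missed by imaging. A negative comet will mean only that any remaining damage is below the assay's sensitivity.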